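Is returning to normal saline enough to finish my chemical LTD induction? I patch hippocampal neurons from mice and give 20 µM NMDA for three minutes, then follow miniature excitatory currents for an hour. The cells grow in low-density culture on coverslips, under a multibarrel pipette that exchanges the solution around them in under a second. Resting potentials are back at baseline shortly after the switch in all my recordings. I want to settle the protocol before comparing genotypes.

Yes, keep your ordinary washout. Trouble arises in acute slices from young adult animals, where NMDA probably lingers in the tissue and can leave neurons permanently depolarized. There, an immediate chase with the antagonist APV is used to end the stimulus.

Your neurons lie exposed on coverslips, and the solution around them changes within a second, so there is no tissue reservoir of agonist. Their prompt recovery agrees with that. Switch back to saline as planned, and compare each genotype with time-matched controls given the same barrel switches without NMDA.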